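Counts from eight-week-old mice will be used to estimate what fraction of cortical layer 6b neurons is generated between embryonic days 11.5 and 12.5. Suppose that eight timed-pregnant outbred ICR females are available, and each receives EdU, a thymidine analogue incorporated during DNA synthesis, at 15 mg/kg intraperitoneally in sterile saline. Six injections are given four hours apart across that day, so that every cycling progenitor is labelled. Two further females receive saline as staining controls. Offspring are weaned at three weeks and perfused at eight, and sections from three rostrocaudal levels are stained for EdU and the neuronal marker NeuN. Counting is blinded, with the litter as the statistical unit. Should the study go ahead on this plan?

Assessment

What gets counted is an EdU-positive, NeuN-positive nucleus that has survived about nine weeks since labelling. NeuN does not distinguish layer 6b, but the layer forms a recognisable band above the white matter, so blinded anatomical counting should serve. Gaps in labelling also seem unlikely, because S phase lasts roughly four hours at this age and each injection stays available for a while.

A positive nucleus does not necessarily mean birth during that day, though. Progenitors that keep dividing pass on their label, halving it each time, so neurons born a day later could still carry a readable quarter or half. Counting every positive cell would inflate the fraction.

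More fundamentally, the labelled cells must develop as they otherwise would have. EdU in DNA provokes a damage response and can cause arrest and death in subsequent cycles. That hardly matters when tissue is collected hours later. Here, six doses total 90 mg/kg, deliberately reaching nearly every cycling cell during organogenesis, and those cells still have to build the cortex and the rest of the animal. The risk is lost litters, stunted pups or selective depletion of labelled lineages. Even healthy-looking survivors could give a distorted fraction, and saline animals used only to check staining would not reveal it. Since all eight females get the same regimen, replication offers no protection. I cannot predict the severity, but I think harm is likely enough to threaten the whole cohort.

I would not go ahead as written. I would switch to BrdU, which is generally better tolerated for long survival, and first pilot the schedule in a couple of litters, comparing pup survival, cortical thickness and layer 6b density with saline controls. I would also give a separate group the same series starting at day 12.5. Neurons born before each series remain unlabelled, so the difference between the groups' unlabelled fractions estimates births in the intended window without counting later descendants as part of it.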